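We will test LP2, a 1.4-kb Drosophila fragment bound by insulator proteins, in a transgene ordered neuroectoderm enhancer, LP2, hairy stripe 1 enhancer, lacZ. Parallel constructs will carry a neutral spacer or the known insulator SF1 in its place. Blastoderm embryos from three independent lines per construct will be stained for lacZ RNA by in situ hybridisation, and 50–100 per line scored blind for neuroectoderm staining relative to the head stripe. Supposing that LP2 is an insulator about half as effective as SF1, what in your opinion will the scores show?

Let's draw the construct. LP2 sits between the neuroectoderm enhancer and the promoter, while the hairy enhancer has a clear path. An insulator should therefore weaken the ventrolateral stripes and spare the head stripe, which gives us a reference inside every embryo.

Could LP2 silence its neighbour instead? A repressor spreading along the DNA would probably also weaken the adjacent hairy enhancer, so we would see both patterns fade. To fool us, it would have to act only at the distal end of the fragment, or only in the neuroectoderm. That is possible, but nothing here suggests it, and we are supposing that LP2 insulates. Moving it upstream of both enhancers would test this for a later mechanistic claim. Extra distance is already covered by the spacer, provided its length is similar.

Now we follow the embryos through the handling. Bleach removes the chorion, formaldehyde fixes the RNA in place, and methanol and any protease alter probe access. These steps can change overall brightness, but both patterns are the same transcript in the same surface layer of cells, detected with the same probe and antibody. None should selectively erase one pattern. Colour development matters a little more, because a saturated head stripe lets weak lateral staining catch up. It would take heavy overstaining to hide a roughly twofold difference, and the spacer and SF1 embryos developed alongside would reveal that compression.

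So we expect LP2 to score between the controls. Spacer embryos should mostly show strong neuroectoderm staining, SF1 embryos mostly weak or absent staining, and LP2 embryos a clear shift towards moderate and weak staining, with the head stripe retained throughout. Lines will vary somewhat with insertion site, and visual scores need not fall exactly halfway, but they should correctly show partial enhancer blocking.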